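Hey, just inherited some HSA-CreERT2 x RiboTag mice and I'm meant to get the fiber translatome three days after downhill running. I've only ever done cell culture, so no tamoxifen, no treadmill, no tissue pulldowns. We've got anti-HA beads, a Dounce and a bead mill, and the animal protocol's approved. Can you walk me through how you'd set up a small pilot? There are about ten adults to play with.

I'd use four runners, four sedentary controls and two uninduced mice for background.

1. Confirm genotypes, get injection training, and give tamoxifen in corn oil (75 mg/kg intraperitoneally, five days). Wait two weeks, since lingering drug could also tag satellite cells differentiating after the run. That may vary between setups, so check a section for HA outside fibers.
2. Familiarize for three days, then run 60 minutes at 12 to 15 m/min, 15 degrees downhill.
3. At 72 hours, snap-freeze quadriceps. Practice on spare muscle first.
4. Crush 100 mg frozen, then Dounce in 1 mL ice-cold RiboTag buffer containing 1% NP-40, 100 µg/mL cycloheximide and RNase inhibitor.
5. Spin at 10,000 g for ten minutes, save 5% as input, and rotate with beads overnight at 4°C.
6. Wash three times in 300 mM KCl buffer and column-purify the RNA.

Before sequencing, look for RIN above 7, with Acta1 retained and Ptprc depleted relative to input.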